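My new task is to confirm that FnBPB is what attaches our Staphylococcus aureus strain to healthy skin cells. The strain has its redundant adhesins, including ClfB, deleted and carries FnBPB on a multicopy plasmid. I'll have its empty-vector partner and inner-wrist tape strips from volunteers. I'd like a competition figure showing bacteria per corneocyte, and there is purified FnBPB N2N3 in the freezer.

That tube is tempting, but I can't rest the figure on it. With at least one strain built like ours, 6 µM FnBPB N2N3 makes no detectable dent in adherence to healthy corneocytes, and there is mention of clumps. Perhaps it bridges bacteria to the cells, or perhaps it just washes off. Neither has been shown. Whatever the cause, flat counts would settle nothing.

The choice that matters is to block with ClfB N2N3. It binds loricrin, as FnBPB does, and it does reduce this adherence. Our strain has no ClfB of its own to confuse the reading. ClfA N2N3 will be my nonbinding control.

Each treated quarter strip gets 100 µL of 6 µM protein for 40 minutes at room temperature, a 1 mL PBS wash and five minutes of drying. Then come 100 µL of exponential-phase bacteria, OD600 1.0 in PBS, for an hour at 37 °C. I'll have the slides coded before counting.

The empty-vector strain is what ties attachment to FnBPB. So each volunteer's four quarters will be untreated, ClfB-treated, ClfA-treated, and untreated with empty-vector bacteria. I'll request both proteins today.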